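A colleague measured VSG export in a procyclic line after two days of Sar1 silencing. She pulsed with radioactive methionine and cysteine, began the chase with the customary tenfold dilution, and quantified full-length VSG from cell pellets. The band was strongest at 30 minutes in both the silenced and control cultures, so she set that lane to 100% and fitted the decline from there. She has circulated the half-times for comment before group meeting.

I would repeat this experiment before presenting the numbers. A band that grows after dilution suggests that the cells were still incorporating label, as some lines of this type do for up to half an hour. Using the original zero would make export look too slow. Rescaling to the peak is a poor repair, because VSG is already moving by then and some may have been released. The most useful change is to stop translation with cycloheximide as the chase begins.

First confirm the explanation, since the behavior is thinly documented and some procyclic lines chase perfectly well by dilution. Take silenced and control samples at 0, 5, 10, 20 and 30 minutes, with and without drug. Recover VSG from the supernatants as well as the pellets, because surface VSG is cleaved and shed. The two signals should have a roughly constant sum. A climbing sum shows ongoing labeling, while a shrinking one points to degradation or recovery losses. Titrate from 10 to 100 µg/mL final as a starting range, and keep the lowest concentration that stops the climb. If the sum is level without drug, leave it out.

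For the repeat, label at 10⁸ cells/mL for about 15 minutes. Add nine volumes of warm complete medium already containing the chosen dose, mix, and put the first aliquot straight on ice. Handle both cultures alike and follow them for about four hours, in three biological replicates. Check that the early peak has gone and that shed fragment appears as precursor disappears.

Then fit F(t) = exp(−kt) to the fraction of the zero-time band remaining. Give each half-time, ln(2)/k, with its confidence interval, and flag any that exceed the chase as extrapolated. These values combine ER exit, delivery and cleavage. Finally, compare late decay in treated and untreated cells to see whether the inhibitor itself changes trafficking.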